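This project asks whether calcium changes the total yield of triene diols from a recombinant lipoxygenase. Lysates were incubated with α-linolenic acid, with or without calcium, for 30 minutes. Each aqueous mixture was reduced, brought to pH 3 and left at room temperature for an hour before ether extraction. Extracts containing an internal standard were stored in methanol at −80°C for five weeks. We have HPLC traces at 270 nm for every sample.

We will quantify the diols directly from the existing traces.

Storage can distort such profiles when intact allylic epoxide reaches the methanol. The 15,16-epoxytriene from this substrate appears to be much longer-lived than leukotriene A4, and after a neutral incubation and gentle extraction it can slowly yield two 9-methoxy-16-hydroxy artifacts in equal amounts. Our mixtures, however, spent an hour in aqueous acid before extraction. That treatment hydrolyzes an allylic epoxide, leaving none to react during storage. The resulting hydroxy fatty acids keep well in cold methanol, so no solvent comparison or adduct correction is needed.

We will integrate the 15,16-diol and both 9,16-diols, convert their areas to amounts using the internal standard and response factors, and normalize the sum to lysate protein. Peak identities will be confirmed by GC/MS of the silylated methyl esters. For each independent lysate preparation, we will calculate the ratio of yield with calcium to yield without it, and then report the geometric mean with its 95% confidence interval. The outcome will be described as diol yield, since double dioxygenation can also contribute 9,16-diols.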